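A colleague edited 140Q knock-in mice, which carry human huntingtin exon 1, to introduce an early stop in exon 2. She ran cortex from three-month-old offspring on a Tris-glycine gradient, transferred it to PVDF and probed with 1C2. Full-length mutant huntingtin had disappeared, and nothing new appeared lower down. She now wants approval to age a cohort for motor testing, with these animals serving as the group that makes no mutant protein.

That group assignment is premature, because these mice may still make an exon 1-sized fragment. At endogenous levels, 1C2 can overlook it despite its long glutamine tract, and PVDF can lose it while retaining larger forms. Any motor deficit could then be attributed to the wrong cause.

She should rerun whole, sonicated RIPA lysate on 4-12% Tris-glycine, transfer to nitrocellulose with the stacking region attached, and probe with mEM48, starting at 1:50. This antibody can reveal both the soluble fragment and aggregates at the top of the gel.

The expected position is about 50 kDa, although Tris-acetate can shift it to around 100 kDa. An exon 1 transgenic lysate of similar repeat length will locate it. She also needs unedited knock-in and wild-type lanes, the latter because mouse IgG heavy chain runs at 50 kDa too.

Experience varies between laboratories, and the antibody and membrane advice each rest on limited evidence, so she should verify both with her controls. A mutant-specific band would rule out using this line as the protein-free group.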